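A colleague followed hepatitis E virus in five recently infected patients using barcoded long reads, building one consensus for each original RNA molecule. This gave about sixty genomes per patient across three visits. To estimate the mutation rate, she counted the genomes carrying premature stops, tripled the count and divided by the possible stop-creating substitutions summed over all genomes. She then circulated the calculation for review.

The numerator needs recounting. Barcodes remove copies made during PCR, but separate viral molecules can still inherit one stop, because stops are not always lethal within a patient. Counting those descendants inflates the rate. Check for host editing first, and analyse any hotspots separately, merging their repeats only with evidence of shared ancestry. Elsewhere, combine each patient's visits and count each position and substitution once per founder lineage. Among sixty genomes, ordinary copying errors will almost never produce the same stop twice. Keep every genome in the denominator and recalculate.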